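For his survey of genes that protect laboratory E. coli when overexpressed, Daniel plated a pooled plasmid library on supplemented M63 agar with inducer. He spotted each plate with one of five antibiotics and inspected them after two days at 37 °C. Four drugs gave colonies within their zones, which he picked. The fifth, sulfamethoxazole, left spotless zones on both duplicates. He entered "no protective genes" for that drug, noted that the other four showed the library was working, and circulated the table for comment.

Review: The fifth entry should read "inconclusive at 48 hours". Success with the other drugs shows that the library works, but the time needed to see a resistant colony depends on the drug. Two days is generally adequate outside the sulfonamides. With sulfamethoxazole, protected cells may be multiplying so slowly under partial inhibition that they take about a week to form visible colonies. Duplicates read on the same day would both miss them.

Daniel should replate this drug and leave it for seven days, guarding against dried agar. Empty-vector plates must run for just as long, so that he can recognise colonies arising from spontaneous mutation or loss of inhibition. The week is a practical choice and has not been established as a minimum, so he should take photographs along the way.

He can then sequence up to about 48 colonies per plate and accept genes seen in at least two. To confirm each, he should mix the clone 1:500 with the control strain, repeat the week-long assay, and look for it in at least three of four colonies from the zone. Should the zones stay empty, the entry becomes "none detected under these conditions".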